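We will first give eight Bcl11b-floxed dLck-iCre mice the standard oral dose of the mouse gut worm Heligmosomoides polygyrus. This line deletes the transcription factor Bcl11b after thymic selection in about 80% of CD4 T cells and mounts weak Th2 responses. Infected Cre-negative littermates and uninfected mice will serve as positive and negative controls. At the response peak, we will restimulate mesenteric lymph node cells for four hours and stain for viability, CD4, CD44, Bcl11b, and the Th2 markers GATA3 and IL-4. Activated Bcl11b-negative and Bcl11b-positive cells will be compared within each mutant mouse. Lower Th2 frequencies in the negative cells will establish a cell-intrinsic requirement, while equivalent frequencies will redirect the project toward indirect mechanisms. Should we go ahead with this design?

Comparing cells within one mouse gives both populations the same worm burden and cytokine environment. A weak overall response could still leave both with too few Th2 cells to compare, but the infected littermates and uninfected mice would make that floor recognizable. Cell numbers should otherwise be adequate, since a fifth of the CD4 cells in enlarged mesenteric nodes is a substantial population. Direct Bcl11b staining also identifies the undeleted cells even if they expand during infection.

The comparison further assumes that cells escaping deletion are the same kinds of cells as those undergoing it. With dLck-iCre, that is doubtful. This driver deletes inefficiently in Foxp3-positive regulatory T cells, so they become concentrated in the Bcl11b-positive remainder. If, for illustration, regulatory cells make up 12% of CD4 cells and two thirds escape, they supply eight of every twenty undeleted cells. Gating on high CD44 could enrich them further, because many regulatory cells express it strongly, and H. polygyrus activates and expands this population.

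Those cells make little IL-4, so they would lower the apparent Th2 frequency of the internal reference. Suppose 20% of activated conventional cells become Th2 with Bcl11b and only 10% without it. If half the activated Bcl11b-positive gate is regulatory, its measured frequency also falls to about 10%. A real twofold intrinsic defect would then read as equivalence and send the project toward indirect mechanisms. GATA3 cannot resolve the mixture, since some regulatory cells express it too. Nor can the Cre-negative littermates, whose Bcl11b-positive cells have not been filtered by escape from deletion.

Staining Foxp3 would remove that distortion, but would equality among conventional cells then mean an indirect mechanism? IL-4 is an inducer of this response as well as its product, since it raises GATA3, which drives more IL-4. If four fifths of the cells intrinsically need Bcl11b to enter that loop, the node loses much of its supply. The intact fifth could then fail for lack of signal. Both fractions would be equally poor, just as they would under a wholly indirect mechanism. Littermates would show that the escapers were impaired without showing why. Separating the explanations requires enough competent cells to restore the response.

The design should not go ahead with its present decision rule. The deciding experiment should use chimeras made with equal amounts of congenically marked control and mutant marrow, infected after at least eight weeks. Exclude Foxp3-positive cells, and confirm that control donor cells respond strongly. An IL-4 shortage is only a possibility, but deleted cells that fail beside responding neighbors would be firm evidence of an intrinsic requirement.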